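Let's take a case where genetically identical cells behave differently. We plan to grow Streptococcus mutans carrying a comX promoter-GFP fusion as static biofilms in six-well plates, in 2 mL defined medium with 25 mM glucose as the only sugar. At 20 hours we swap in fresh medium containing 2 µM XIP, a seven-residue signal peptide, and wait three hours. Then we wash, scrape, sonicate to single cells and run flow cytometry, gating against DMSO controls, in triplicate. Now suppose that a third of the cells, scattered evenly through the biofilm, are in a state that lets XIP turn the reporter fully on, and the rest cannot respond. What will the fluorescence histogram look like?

The signal begins with XIP reaching the cells. If the matrix held it back, unexposed cells would be scored as unresponsive. However, without sucrose, S. mutans makes little of its glucan matrix, and a seven-residue peptide should cross a film tens of micrometres thick in seconds to minutes. Even a hundredfold slowing would leave time for broad exposure. The dose of 4 nmol also supplies roughly a million molecules per cell for a few billion cells, so depletion is unlikely to leave a large unexposed population.

Next, promoter activity must become fluorescence. Acid can suppress XIP signalling and dim GFP, while chromophore maturation needs oxygen. Here the spent medium is replaced, giving induction a window near neutral pH, and washing and dispersal in neutral, aerated buffer favour maturation and recovery of brightness. GFP stays inside the cell that made it, so it cannot brighten unresponsive neighbours. Some dimming would move the bright peak without erasing it.

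Finally, the cells must reach the cytometer in their original proportions. Washing will remove some of this loosely attached biofilm, but evenly scattered responders should be lost along with their neighbours, and sonication to single cells prevents bright cells from carrying dark ones into the gate. Strong comX induction can slow growth and lyse some cells, which would selectively reduce the responders. Losing a quarter of them would only lower their share from 33% to about 27%. Erasing the peak would require nearly all of them to disappear within three hours, which is unlikely.

The histogram should therefore be bimodal on a logarithmic fluorescence axis. Roughly two thirds of events will overlap the DMSO control, and roughly one third, perhaps somewhat fewer, will form a distinct bright peak. Flow cytometry measures each cell separately, so the two states will not average into one intermediate peak.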